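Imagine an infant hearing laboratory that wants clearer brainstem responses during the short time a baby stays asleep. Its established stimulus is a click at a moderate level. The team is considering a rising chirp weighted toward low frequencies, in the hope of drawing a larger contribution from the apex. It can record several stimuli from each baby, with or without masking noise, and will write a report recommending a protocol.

How does a chirp response arise, and what can the weighting do to it?

Scalp electrodes sum activity originating along the cochlea, which a chirp synchronizes by offsetting travelling-wave delay. In normal-hearing young adults, at the energy of a 90 dB peak-equivalent SPL white click, pink weighting sacrifices up to a third of the basal response without improving on white's percentage gain at the apex. Infants at moderate levels may behave similarly.

How should the team find out?

It should record white and weighted chirps, each with a click of equal spectrum and energy, in quiet and in spectrally matched noise highpassed at 2 kHz, at a level suitable for infants. Quiet minus masked isolates the base, where a chirp response smaller than the click's signals a loss.

What can the report say?

It can describe the gains and losses measured at that age and level. Declaring white superior for all infants would overreach. The team should try white first, and replace its click only once these recordings confirm a benefit.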